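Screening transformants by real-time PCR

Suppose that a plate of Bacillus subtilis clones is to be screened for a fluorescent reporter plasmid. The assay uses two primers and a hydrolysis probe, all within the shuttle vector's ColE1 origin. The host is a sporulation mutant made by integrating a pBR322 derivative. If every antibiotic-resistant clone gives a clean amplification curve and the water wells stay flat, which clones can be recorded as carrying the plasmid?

None can be recorded yet. A probe establishes which sequence was amplified, but it responds equally to chromosomal and plasmid copies. A B. subtilis host made by plasmid integration can retain the ColE1 origin beside its marker, and water wells cannot reveal this.

The essential control is untransformed host DNA. Run it at the same input as the samples, and replace the assay if it amplifies. A target within the reporter gene is a sensible substitute, once it passes the same test.

Even that signal leaves the gene's location open. B. subtilis recombines homologous DNA, so shared vector sequence may yield resistant clones with no free plasmid, at a frequency that is not established. Compare the strain's construction history with the vector map. Where they overlap, miniprep several candidates after lysozyme treatment, and run uncut and digested samples beside the original plasmid.

An additional integrated copy remains possible whatever this gel shows. Record as plasmid carriers the clones that yield both free plasmid and the complete fragment pattern.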